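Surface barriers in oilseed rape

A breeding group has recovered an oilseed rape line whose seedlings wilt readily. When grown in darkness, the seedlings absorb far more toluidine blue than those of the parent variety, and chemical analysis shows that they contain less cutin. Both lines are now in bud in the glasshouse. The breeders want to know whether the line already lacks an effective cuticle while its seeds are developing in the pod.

Most people would first repeat the seedling stain with more replicates. However, an embryo that excludes dye normally can grow into a leaky seedling, possibly because rapid elongation strains a weak cuticle. Replication cannot date the failure, and cutin content does not measure permeability.

The embryo itself must be tested, once it is fully expanded but before it dries. Younger material is misleading: in Arabidopsis, the cuticle appears continuous at heart stage, yet dye uptake only starts declining around mid torpedo. The evidence comes from few Arabidopsis genotypes, so establish the window in rape by tagging flowers and staining parental embryos of increasing age until they largely exclude dye.

Dissect both lines at that stage, discard injured embryos, and put the others in small baskets. Dip them for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, then wash five times in tap water. Photograph many embryos alongside undyed controls, recording how many stain and how extensively. Staining above the parental level supports a defect arising in the seed. If only seedlings leak, the barrier probably fails later.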